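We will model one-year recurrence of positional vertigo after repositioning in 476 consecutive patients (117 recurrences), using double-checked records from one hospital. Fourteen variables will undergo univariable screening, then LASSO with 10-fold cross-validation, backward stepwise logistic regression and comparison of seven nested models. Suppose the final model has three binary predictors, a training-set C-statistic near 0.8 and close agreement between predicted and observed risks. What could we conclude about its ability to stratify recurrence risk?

The main concern is that the same patients are used to select predictors, estimate coefficients and assess performance. Cross-validating the LASSO penalty does not validate the screening before it or the stepwise selection after it, so the C-statistic will be optimistic. The relevant count is all fourteen candidates, giving about eight recurrences per variable.

The size of that optimism is limited, however. With 117 recurrences and 359 non-recurrences, the standard error of the C-statistic is roughly 0.025. Picking the best three of fourteen useless variables might yield a value around 0.6, but would be very unlikely to yield 0.8. Reaching 0.8 with three binary predictors requires strong associations, which tend to survive resampling, and the successive selection steps all search the same small pool. A rough expectation for optimism is 0.01 to 0.03, whereas erasing useful discrimination would take something like 0.1 or more. The weakest predictor might change in another sample, and the coefficients are probably somewhat too large.

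The agreement between predicted and observed risks carries less weight. Logistic regression reproduces the overall event rate in its training data, and three binary predictors create at most eight groups, so close agreement is largely expected. Estimates for uncommon combinations will be imprecise, and absolute risks may shift at hospitals with different referral or follow-up patterns.

The reasonable conclusion is that the model does separate lower-risk from higher-risk patients in this setting, with a C-statistic probably in the high 0.7s in similar new patients. Overfitting is likely to trim that performance without overturning it. The 0.8 should be reported as apparent performance, alongside a bootstrap correction that repeats the whole selection procedure and supplies a shrinkage factor. The exact risk percentages need external validation before use elsewhere.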